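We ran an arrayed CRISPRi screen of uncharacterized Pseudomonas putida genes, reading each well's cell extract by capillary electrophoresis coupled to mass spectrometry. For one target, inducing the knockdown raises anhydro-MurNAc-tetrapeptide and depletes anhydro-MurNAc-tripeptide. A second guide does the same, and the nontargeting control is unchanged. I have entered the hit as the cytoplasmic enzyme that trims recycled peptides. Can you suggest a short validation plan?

Hold that entry. These metabolites carry stems inherited from the wall, so silencing a periplasmic L,D-transpeptidase can mimic silencing a cytoplasmic L,D-carboxypeptidase, whichever guide you use. Compare knockdown and control in three ways.

1. Search your spectra for UDP-MurNAc-tetrapeptide. Accumulation, with falling UDP-MurNAc-pentapeptide, supports failed cytoplasmic trimming.
2. Analyze muramidase-digested sacculi. Depleted tripeptide stems and 3-3 cross-links support a transpeptidase.
3. Repeat both in an ampG deletion to block import, sampling cells and medium. The anhydro-tetrapeptide difference should vanish for a cytoplasmic enzyme and persist for one acting before import.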